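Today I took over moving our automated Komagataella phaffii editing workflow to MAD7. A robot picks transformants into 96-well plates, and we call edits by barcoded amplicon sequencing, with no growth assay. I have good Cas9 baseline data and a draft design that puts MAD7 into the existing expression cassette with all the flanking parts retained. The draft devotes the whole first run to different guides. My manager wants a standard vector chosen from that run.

Every well in the draft would share the Cas9 cassette's SV40 nuclear localization signal. With MAD7 in this host, that part can depress editing by an order of magnitude, so good guides could all look bad. Sequencing changes how I detect edits, but it cannot recover ones that never happened.

I will give the plates over to vector design instead. Several human-codon MAD7 genes will each get one C-terminal signal, either SV40 or the native Set7 signal. I expect Set7 to lead, but signal and gene interact, so I need the full grid. I will not rely on a host-optimized gene, which may yield few colonies and no editing.

Each vector gets the same promoter and the same two guides, tested separately. The robot will pick 48 random colonies per combination. I must count transformants beforehand, since equally filled plates would conceal possible toxicity. I will rank vectors by the fraction of clones with frameshifts.

Support for Set7 across targets is thin, so the leader must edit additional loci before becoming our standard.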